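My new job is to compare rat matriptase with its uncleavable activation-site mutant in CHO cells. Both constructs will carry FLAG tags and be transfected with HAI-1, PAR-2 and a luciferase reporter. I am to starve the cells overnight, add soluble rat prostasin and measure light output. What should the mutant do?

This takes a normally tethered partner off its surface. Reactions that depend on being held in position can fade with every essential-looking part still present. In one antitrypsin variant, a sugar stops favouring enzyme capture once the chain's tips are trimmed, probably because it acts through them.

Prostasin's anchor could be my missing tip, and I might blame the resulting silence on lack of cleavage.

In HEK293 cells, zymogen-locked R614Q is falsely negative with soluble prostasin, yet signals much like wildtype with the anchored enzyme. Anchorage is the likely reason, and for my system I can only suspect a repeat. I'll run parallel wells cotransfected with full-length active prostasin, starting at 100 ng in 24-well format, with HAI-1 constant. Signal there, absent with inactive prostasin, would show that cleavage is dispensable.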